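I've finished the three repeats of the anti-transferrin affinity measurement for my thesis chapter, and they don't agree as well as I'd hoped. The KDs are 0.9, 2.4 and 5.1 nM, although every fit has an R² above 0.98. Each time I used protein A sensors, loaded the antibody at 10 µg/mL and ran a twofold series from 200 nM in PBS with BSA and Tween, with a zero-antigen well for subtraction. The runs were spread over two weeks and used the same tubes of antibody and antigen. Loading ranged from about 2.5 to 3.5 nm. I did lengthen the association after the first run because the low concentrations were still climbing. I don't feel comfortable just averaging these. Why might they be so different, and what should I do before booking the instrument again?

The likeliest cause is heavy, variable loading, which brings transport limitation and rebinding. Your series also sits mostly above the KD, and R² can be high despite a poor fit. The shared tubes may have deteriorated too, especially if KD rose with each run.

Before booking, refit all three using the same time windows, omit 100 and 200 nM, and inspect the residuals. If koff varies, suspect rebinding, drift or too little dissociation. If kon falls by date, suspect loss of active antigen.

Some antibodies also leave protein A faster once antigen binds, which would skew your longer runs despite subtraction. If the raw 200 nM trace falls faster than the reference during association (allow up to two hours when testing), couple the antibody covalently.

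Then prepare fresh single-use aliquots and plan three identical runs: 0.5 to 1 nm loading, 30 to 0.5 nM antigen, 15 minutes on and 30 off. Use IgG-free, transferrin-free BSA.

Until then, report low nanomolar affinity and show all three values.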